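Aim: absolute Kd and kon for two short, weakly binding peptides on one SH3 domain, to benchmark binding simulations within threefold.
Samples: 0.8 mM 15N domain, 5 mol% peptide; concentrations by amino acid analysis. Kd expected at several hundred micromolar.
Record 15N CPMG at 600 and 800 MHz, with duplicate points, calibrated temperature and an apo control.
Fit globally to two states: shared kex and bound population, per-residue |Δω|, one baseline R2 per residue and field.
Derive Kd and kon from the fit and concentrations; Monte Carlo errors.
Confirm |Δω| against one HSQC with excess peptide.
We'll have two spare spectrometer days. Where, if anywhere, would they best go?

With 800 µM domain and 40 µM peptide, a Kd of 300 µM gives a bound population of about 3.6%. A Kd of 100 µM gives 4.4%, and 900 µM gives 2.3%. Overestimating the population by only a quarter therefore uses up the whole threefold allowance. Amino acid analysis, temperature calibration and the apo control address concentrations, mismatched conditions and intrinsic exchange, so the main issue is whether CPMG can determine that population.

Short peptides often bind SH3 domains at 10⁷ to 10⁸ per molar per second or faster. At this affinity, that implies off rates of thousands to tens of thousands per second, with kex similar. A 1 ppm nitrogen shift is only about 500 radians per second at 800 MHz, so fast exchange is likely. The dispersions then give kex and the product of the populations and Δω squared, without separating population from shift. A second field and more residues leave that ambiguity intact, and Monte Carlo errors around one fitted solution may understate it. Both Kd and kon would inherit the problem.

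The single HSQC could supply the missing shifts only if saturation were known. At a Kd of 300 µM, even 2 mM peptide occupies just 82% of this domain sample. Treating those shifts as complete would inflate the fitted population by about half, beyond what the added peptide could supply.

Spend the two days on an HSQC titration of each peptide, using about 0.1 mM domain and ten or so points reaching several millimolar, in the CPMG buffer and at the same temperature. Fit Kd and the limiting shifts with ligand depletion included. Then fix the bound population in the CPMG fit, obtain koff from kex, and calculate kon as koff divided by Kd. If exchange proves too fast for the constrained fit to define kex, report the titration Kd with a lower bound on kon.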